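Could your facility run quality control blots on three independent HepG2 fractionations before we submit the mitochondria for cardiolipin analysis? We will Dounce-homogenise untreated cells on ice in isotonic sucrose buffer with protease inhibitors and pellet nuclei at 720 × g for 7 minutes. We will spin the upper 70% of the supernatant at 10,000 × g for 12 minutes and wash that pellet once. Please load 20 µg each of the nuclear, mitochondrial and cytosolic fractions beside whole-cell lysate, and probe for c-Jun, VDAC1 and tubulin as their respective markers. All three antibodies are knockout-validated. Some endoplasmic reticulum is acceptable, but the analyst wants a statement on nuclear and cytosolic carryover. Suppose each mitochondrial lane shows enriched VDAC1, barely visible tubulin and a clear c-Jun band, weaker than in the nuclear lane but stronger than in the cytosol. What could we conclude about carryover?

Enrichment of VDAC1 over whole-cell lysate would show that the pellets concentrate mitochondria. Barely visible tubulin would also be informative, because microtubules largely depolymerise on ice and the released tubulin behaves as a soluble protein. Given a strong band in the cytosolic lane, its near absence supports little cytosolic carryover.

The c-Jun band is harder to assign. Knockout validation makes cross-reactivity unlikely, but establishes only which protein is present. Taking the upper 70% of the supernatant should exclude most intact nuclei, although fragments produced by homogenisation could remain suspended at 720 × g and sediment at 10,000 × g. Real nuclear carryover is therefore possible.

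However, c-Jun is a transcription factor that binds chromatin reversibly and need not stay with it. It can escape nuclei during homogenisation and the subsequent handling, then associate with membranes, and a pool already associated with mitochondria in living cells cannot be excluded. Does the weaker cytosolic band rule out these routes? It argues against simple trapping of cytosol, as does the tubulin result. But protein bound to organelles would be concentrated in the pellet, while free protein would be diluted among abundant cytosolic proteins. Equal 20 µg loads also represent different proportions of each fraction, so the band intensities cannot be read as percentages of contamination.

The same pattern could thus come from mitochondria containing nuclear debris or from acceptably clean mitochondria carrying c-Jun. Agreement across three preparations would not separate the two. Nuclear debris would add protein and other lipids, lowering cardiolipin per milligram, whereas a mistaken finding of contamination could prompt needless purification and loss of material.

The supportable statement is that the fractions are enriched in mitochondria with low cytosolic carryover, and that nuclear carryover is undetermined. Before submission, the same samples should be probed for histone H3 and lamin B1, which remain with chromatin and the nuclear envelope. Faint signals relative to whole-cell lysate would justify reporting low nuclear carryover with good confidence, whatever c-Jun shows, while substantial signals would establish contamination.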